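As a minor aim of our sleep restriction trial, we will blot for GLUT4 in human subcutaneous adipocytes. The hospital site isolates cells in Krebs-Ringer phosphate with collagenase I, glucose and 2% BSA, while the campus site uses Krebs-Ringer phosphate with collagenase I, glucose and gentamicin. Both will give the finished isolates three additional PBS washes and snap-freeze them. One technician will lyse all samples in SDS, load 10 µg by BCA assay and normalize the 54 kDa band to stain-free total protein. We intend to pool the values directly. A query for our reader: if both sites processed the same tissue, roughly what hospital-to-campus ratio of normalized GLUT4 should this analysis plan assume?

The same tissue should contain the same GLUT4, and one technician handles every lysate, so I am tempted by a ratio of one. But that assumes the 10 µg in each lane is all adipocyte protein. The hospital cells have been sitting in 20 mg/mL albumin, whereas packed adipocytes, being mostly lipid, may yield only 1 to 3 mg of protein per mL.

Could albumin survive three extra washes? Ideal tenfold exchanges would leave a trivial 0.02 mg/mL. Floating cells, however, form a loose, fragile layer that traps buffer and is hard to drain. Threefold exchanges would leave about 0.7 mg/mL in that fluid, or 0.3 mg per mL of cell layer. Albumin also adsorbs to cells and to oil released by breakage, and that portion does not simply dilute away. With several hundred square centimetres of surface per mL, I could retain another few tenths of a milligram. Half a milligram or so against perhaps 1.5 mg of cellular protein matters.

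Normalization will not rescue this, because both BCA and stain-free imaging count albumin. Lanes could have similar totals while the hospital lanes contain a quarter to a third less cellular protein. Albumin is poor in tryptophan, so stain-free normalization should soften the bias, but only partly.

Do other differences push back? Digestion without albumin may break more cells, but the washes remove much of their contents, and survivors should keep roughly their usual GLUT4 fraction. Brief gentamicin exposure is unlikely to change abundance, and translocation is irrelevant in a whole-cell SDS lysate.

I would assume a hospital-to-campus ratio of roughly 0.7 and would not pool directly. Albumin carryover is an unmeasured risk here, so I am fairly confident of the direction but unsure of the size. Use the same isolation buffer at both sites, and estimate the sleep effect within site before combining results.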